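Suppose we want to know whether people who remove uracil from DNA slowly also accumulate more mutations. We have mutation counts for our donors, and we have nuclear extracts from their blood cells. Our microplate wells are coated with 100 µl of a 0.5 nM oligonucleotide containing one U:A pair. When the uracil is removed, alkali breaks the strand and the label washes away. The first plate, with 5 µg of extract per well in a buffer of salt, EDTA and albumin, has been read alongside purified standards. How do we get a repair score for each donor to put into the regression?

Most people would read each well off the standard curve and divide by five micrograms. That score may say little about repair. Extract brings DNA-binding proteins, and with so little DNA in the well, they probably cover the substrate. Expect weak cleavage that falls further above roughly 0.5 µg of extract, even while the standards look perfect. You cannot count on salt or albumin to prevent it.

So rerun the plate with competitor DNA in every sample and standard, giving those proteins somewhere else to bind. This is the change that matters most. Start with 1 µg/ml herring sperm DNA and 100 mM NaCl.

Second, if your setup differs, titrate competitor at your highest extract load. Take the lowest concentration that gives maximal cleavage without shifting the standards.

Third, incubate some wells with extract, then add excess purified glycosylase before the alkali. They should be cleaved as fully as wells that never saw extract. A shortfall suggests covered substrate.

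Fourth, fit the standards to y = A·exp(−Bx) + C, where y is retained signal and x is activity. Convert samples with x = −ln[(y − C)/A]/B, staying away from the plateau.

Fifth, dilute the extracts and work where activity is proportional to protein. With competitor, that range can reach about 10 µg for blood cells. If activity per microgram drops with load, repeat the accessibility check. If it is low but steady, consider U:G, which is processed about five times faster.

Sixth, confirm that lesion-free substrate stays intact and that uracil glycosylase inhibitor removes most activity where UNG dominates.

The covering proteins have not been identified, and the threshold rests on limited evidence. More substrate or carried-over DNA may raise it, so trust your own dilution series. Activity per microgram from its proportional range is the score to set against mutation counts.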